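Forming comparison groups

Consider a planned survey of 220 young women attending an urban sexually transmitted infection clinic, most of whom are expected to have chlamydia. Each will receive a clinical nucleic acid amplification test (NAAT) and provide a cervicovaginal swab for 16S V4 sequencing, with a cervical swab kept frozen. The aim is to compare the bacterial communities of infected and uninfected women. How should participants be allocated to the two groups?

Most analysts would allocate by NAAT and discard chlamydial reads in negative women as cross-talk between libraries. This is unsafe, because in high-risk women screened with Aptima Combo 2, such reads can reveal Chlamydia trachomatis DNA the test missed. Where most participants are infected, roughly a tenth of controls can be affected, a figure drawn from few cases.

Retain the reads and run triplicate chlamydial qPCR on those women's frozen swabs, which library cross-talk cannot reach. Leave unconfirmed women negative with the discrepancy noted, and transfer confirmed women to the positive group.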